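The neural network layer that best matches an auditory brain region can be the same in two groups of listeners, yet change with the comparison metric. Recruiting more listeners never tests the metric, which stays fixed throughout.

Likewise, rabbits immunized together may agree on a vaccine's antibody potency, while a later cohort given the same vaccine differs, for unknown reasons. In both cases, repeats say nothing about what they all share.

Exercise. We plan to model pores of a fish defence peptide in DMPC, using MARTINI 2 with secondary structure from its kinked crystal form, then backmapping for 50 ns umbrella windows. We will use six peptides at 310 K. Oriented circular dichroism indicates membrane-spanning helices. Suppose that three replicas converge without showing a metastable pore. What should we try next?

Solution. All three replicas inherit one preparation, so any error in it is reproduced without widening their spread. The secondary-structure assignment is our fixed metric or single cohort. A MARTINI 2 hinge can let peptides enter pores in U shapes, which survive backmapping and can raise the free energy by tens of kJ/mol. We might therefore dismiss a real pore. Results vary between laboratories, so for this peptide that is a suspicion to test.

Count spanning and U-shaped peptides before and after backmapping. Unlike the choice of brain metric, this choice has experimental guidance: rebuild with every residue helical, since the atomistic peptide can still bend. Hold the early defect for 5 µs, equilibrate each coarse-grained window for 500 ns, and report the two preparations separately. If trapping was responsible, more peptides should span the membrane and the cost should fall.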